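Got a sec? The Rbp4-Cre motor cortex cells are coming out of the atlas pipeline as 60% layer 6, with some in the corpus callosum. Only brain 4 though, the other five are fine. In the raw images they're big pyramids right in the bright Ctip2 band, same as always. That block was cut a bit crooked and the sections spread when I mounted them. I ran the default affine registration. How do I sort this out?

It's almost certainly the registration. Big pyramids in the bright Ctip2 band are layer 5, and an affine fit can't correct an oblique cut plus uneven spreading.

1. Match the atlas plane to your cutting angle in QuickNII or ABBA, adjusting both tilts.
2. Redo the affine, then add a nonlinear warp with VisuAlign or BigWarp. Use the pia, callosal border and ventricles as landmarks, with the cell channel hidden to avoid bias.
3. Check that atlas layer 5 covers the Ctip2 band, then rerun your existing cell coordinates. The callosal cells should return to cortex.

If some sections still won't fit, use the atlas for area and draw layers by hand from Ctip2 and DAPI. Give the other five brains the same overlay check, and note the correction in your methods.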